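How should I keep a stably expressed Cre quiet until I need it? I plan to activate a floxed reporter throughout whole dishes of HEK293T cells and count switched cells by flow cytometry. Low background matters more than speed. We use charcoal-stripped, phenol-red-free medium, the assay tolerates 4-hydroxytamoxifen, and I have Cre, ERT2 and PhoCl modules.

Best answer: Stray hormones are the usual worry, but your medium largely removes them, and ERT2 responds poorly to natural oestrogens anyway.

Low background suggests restraining both ends of the enzyme. That can be costly when each restraint must be cut off, because two incomplete reactions must succeed on one molecule. This may be why ERT2-PhoCl-Cre-PhoCl-ERT2 can change colour under violet light without recombining anything, although the cause is unsettled.

You are switching whole dishes and can add a drug, so you need neither light nor cleavage. Ligand binding lets the intact fusion enter the nucleus. Use the ordinary ERT2-Cre-ERT2, titrate 4-hydroxytamoxifen from about 100 nM to 1 µM, and count switched cells alongside a vehicle control.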